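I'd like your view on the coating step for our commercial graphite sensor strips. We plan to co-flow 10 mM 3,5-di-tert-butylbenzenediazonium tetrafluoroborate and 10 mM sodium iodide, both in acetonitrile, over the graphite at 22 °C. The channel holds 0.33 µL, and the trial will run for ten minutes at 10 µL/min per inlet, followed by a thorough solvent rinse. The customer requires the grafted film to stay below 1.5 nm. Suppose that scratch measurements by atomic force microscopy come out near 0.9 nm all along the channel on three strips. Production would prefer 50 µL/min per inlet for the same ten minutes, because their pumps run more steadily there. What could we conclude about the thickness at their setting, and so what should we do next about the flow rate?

We should start with what stops this film growing. Iodide reduces the diazonium to aryl radicals, which either bond to graphite or are lost in solution. Multilayers form when radicals attack rings already grafted, but our two tert-butyl groups shield those positions. A thickness of 0.9 nm fits roughly one layer, so the limit is probably set by the molecule itself.

Could five times the reagent supply overwhelm that limit? Faster flow improves delivery to the wall, but it doesn't raise the feed concentration or expose the shielded carbons. Once the accessible graphite is occupied, extra radicals have little to attach to. The flat thickness profile supports this, since a film limited by supply would probably vary as mixing and depletion progress along the channel.

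Could faster flow instead give us less film? At the trial setting, residence time is 0.33 µL divided by 20 µL/min, or 0.0165 minutes, about one second. At production's setting, it is 0.33 divided by 100, or 0.0033 minutes, about 0.2 seconds. The streams have less time to mix and react, so radical formation could shift downstream or stay in a narrower band. However, the surface still gets ten minutes of exposure, and the trial already gave full height near the inlet, where the mixture is youngest. Patchier coverage remains a possibility, but it wouldn't push us over a maximum thickness.

We might also wonder whether loose byproducts could add height. They should be swept out faster at higher flow, and the same thorough rinse follows, so we have little reason to expect more residue.

We can therefore expect about 0.9 nm or slightly less at 50 µL/min per inlet, with high confidence of staying below 1.5 nm, although that is still an inference. Let's adopt production's setting for the same ten minutes and repeat the scratch measurement on the first strips, including near the inlet and side walls, where any gaps would most likely appear.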